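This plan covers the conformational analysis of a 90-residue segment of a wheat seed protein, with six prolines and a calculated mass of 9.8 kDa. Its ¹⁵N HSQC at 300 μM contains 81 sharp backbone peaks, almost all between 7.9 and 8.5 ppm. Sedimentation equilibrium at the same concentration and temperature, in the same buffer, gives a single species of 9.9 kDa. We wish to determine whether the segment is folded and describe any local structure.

Clustered amide peaks can mislead when a folded protein aggregates and its core signals broaden away, which would call for dilution and CHAPS. Here the segment is monomeric under the NMR conditions, and 81 of the expected 83 peaks are visible. We will therefore interpret it as disordered and continue in the present buffer. We will prepare ¹³C,¹⁵N-labeled material, assign the backbone with triple-resonance spectra, and subtract random-coil values from the Cα and Cβ shifts to locate transient secondary structure. Heteronuclear NOEs will identify any less mobile stretches.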